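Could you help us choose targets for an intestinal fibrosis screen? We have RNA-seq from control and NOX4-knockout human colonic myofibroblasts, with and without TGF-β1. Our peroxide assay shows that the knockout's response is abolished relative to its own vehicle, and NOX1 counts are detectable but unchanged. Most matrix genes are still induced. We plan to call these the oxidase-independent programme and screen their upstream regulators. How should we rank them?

Your peroxide result is relative to the knockout's own vehicle, so you have not shown that these cells lack oxidase output. NOX4 loss can erase the induced rise while NOX1 sustains a higher baseline. Nearly your whole gene list could still depend on oxidases.

Before ranking, recalculate all four conditions as H₂O₂ / (mg protein × hours). High, flat knockout values point to another source. Then look up CYBA, NOXO1, NOXA1 and RAC1 in your counts and blot any that change. The CYBA product, p22phox, can rise while NOX1 stays constant, though whether it causes the extra activity is unsettled.

Next, transfect the knockout with NOX1 or control siRNA, which avoids relying on a stable double knockout that may fail. Remeasure peroxide and gene induction, and confirm with single and dual knockdowns in unedited cells and another line. Rank only genes that remain inducible when output is demonstrably suppressed.

Laboratories disagree on how general this compensation is, so establish whether your myofibroblasts show it before paying for the screen.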